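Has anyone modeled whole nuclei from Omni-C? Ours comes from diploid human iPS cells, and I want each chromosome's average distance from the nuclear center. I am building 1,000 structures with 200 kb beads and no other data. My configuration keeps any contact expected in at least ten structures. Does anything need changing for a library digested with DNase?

Your ten-structure minimum stands out, because it means a probability cutoff of 10/1,000 = 0.01. Whichever nuclease you use, that removes a multitude of rare interchromosomal contacts that jointly set radial positions. Eight structures is still too strict. Reduce the minimum between chromosomes to two, or about 0.002, even though this approaches your sampling limit. Get there gradually, repeating contact assignment and coordinate fitting until each step converges. That number has only idealized simulations behind it, so confirm the positions with FISH data you haven't fitted.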